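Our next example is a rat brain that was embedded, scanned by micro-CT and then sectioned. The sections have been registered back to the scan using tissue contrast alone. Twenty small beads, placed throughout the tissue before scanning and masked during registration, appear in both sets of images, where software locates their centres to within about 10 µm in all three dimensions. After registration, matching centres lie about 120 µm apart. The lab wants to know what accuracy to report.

Can we take that distance at face value? We would hesitate if an anatomist had picked the points by eye, because her error can be several times the algorithm's. We would then need a simulated stack with known transforms to separate them. But these beads are independent fiducials, located far more accurately than the mismatch we are measuring. So do the usual thing. Map each section bead into the scan, take its 3D distance from its partner, and report the distribution as target registration error. About 120 µm fairly describes this registration.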